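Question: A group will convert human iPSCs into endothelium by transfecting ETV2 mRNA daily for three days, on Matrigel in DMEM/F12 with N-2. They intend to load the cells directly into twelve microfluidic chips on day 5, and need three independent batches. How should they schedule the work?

Model answer: The timetable assumes that supplying a fate regulator ensures a pure product. However, the response to such a factor can depend on what else the cells are fed. Here the feed includes insulin, in N-2, and nothing removes unconverted cells. All three batches could agree well and still line the chips with mixtures.

With doxycycline-induced ETV2, plain DMEM/F12 can give over 90% purity, some richer media give far less, and insulin alone can lower it. The cause is unknown and laboratories report mixed outcomes, so for mRNA this is only a suspicion.

The group should therefore schedule a pilot first. They should seed 100,000–300,000 cells/cm², transfect nearly confluent layers with and without N-2, and measure day 3 CD31+CD144+ purity and yield. If plain medium is purer and enough cells survive, they should adopt it and allow expansion time to replace losses. If neither is pure enough, they should book sorting before chip loading.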